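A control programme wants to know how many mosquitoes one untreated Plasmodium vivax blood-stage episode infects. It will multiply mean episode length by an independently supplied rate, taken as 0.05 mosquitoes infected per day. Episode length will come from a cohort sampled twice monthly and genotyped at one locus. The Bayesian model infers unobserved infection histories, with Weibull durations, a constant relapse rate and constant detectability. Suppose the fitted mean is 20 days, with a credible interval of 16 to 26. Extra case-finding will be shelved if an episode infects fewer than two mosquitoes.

Question 1. The multiplication gives one mosquito per episode, with an interval of 0.8 to 1.3. Why is that not enough to shelve case-finding?

The product inherits any bias in episode length. Applied to simulated single-locus vivax cohorts, this model consistently makes blood-stage episodes shorter than they really are, and it understates time to relapse too. The credible interval does not allow for that error. The decision would reverse at a true mean of 2/0.05 = 40 days, so the programme needs to know whether episodes that long or longer could be estimated at 20.

Question 2. How can the analysts find out?

They should simulate a few cohorts with a true mean of 20 days and a few with about 60. Each should use the real visit schedule, detectability and fitted Weibull shape k. For a chosen mean d, the Weibull scale is d/Γ(1 + 1/k), where Γ is the gamma function. They then refit every cohort with the priors untouched and set the estimated duration and relapse time beside the true ones.

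The 60-day case carries most weight, since it corresponds to three mosquitoes per episode and the opposite decision. Thinning the real data to monthly visits is no substitute, because two underestimates can agree.

Question 3. What should the programme be told after each possible outcome?

If both scenarios are recovered, the analysts can report one mosquito per episode with its interval, and the programme can apply its rule. If duration errors are large in both directions, the mosquito figure is poorly identified and supplies no bound.

If the refits come back short, 20 days and one mosquito are both probable lower bounds. For a firmer number, the first thing to try is multilocus genotyping with a model of parasite relatedness, which would have to prove itself in fresh simulations. A lower bound of one cannot show that the truth is under two, so in that event the programme should keep case-finding under consideration.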